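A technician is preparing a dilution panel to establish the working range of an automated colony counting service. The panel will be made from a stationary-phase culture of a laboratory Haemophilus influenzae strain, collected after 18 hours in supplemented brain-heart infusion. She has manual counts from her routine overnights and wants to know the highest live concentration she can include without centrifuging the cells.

The top of the panel cannot exceed the viable concentration at harvest. Write this as V = N × S, where N is the cell concentration reached and S is the fraction still alive.

Optical density roughly follows N and cannot reveal S. Meanwhile, producing those cells releases acid, which probably reduces S. It follows that a more alkaline start can raise V as long as growth remains good. For H. influenzae, growth remains good even from pH 9.0, where V at 18 hours is about four times that from pH 7.5. Routine counts therefore understate the attainable ceiling.

To find it, adjust cooled, autoclaved broth to pH 7.5, 8.5 and 9.0 with NaOh, then filter it. Add hemin and NAD just before inoculating equally. Plate at 18 hours on three separate days, and calculate V = colonies × dilution factor ÷ ml plated. Build the panel from the best condition.

Measure the gain yourself, since it rests on one strain background. The argument fails with added ornithine, because strains that decarboxylate it drive the pH upward.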